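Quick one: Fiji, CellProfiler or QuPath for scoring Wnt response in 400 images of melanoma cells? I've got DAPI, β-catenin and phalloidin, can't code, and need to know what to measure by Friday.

Use CellProfiler, which handles batches like this without code. Fiji is better for spot checks and QuPath for tissue sections. Measure each cell's nuclear to cytoplasmic β-catenin ratio, keeping nuclear intensity alongside, since a strong response can raise both compartments.

Assign the channels in NamesAndTypes. Find nuclei from DAPI with IdentifyPrimaryObjects, using Otsu thresholding and diameters measured from a few of your nuclei. Use IdentifySecondaryObjects with Distance-B on phalloidin to expand about five pixels within the cell, then IdentifyTertiaryObjects to subtract the nucleus. This ring avoids most junctional staining. Subtract background with ImageMath, then add MeasureObjectIntensity, CalculateMath for the ratio of means, and ExportToSpreadsheet.

Tune it today on ten original, unsaturated images spanning your conditions, check the outlines, and run all 400 with the settings fixed. If nuclei merge, adjust the declumping first.

Take the median per well and use independent experiments as your n. Check that your positive control separates from vehicle before trusting the rest. Some melanoma lines have high nuclear β-catenin at baseline, so a small shift may be all you get.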